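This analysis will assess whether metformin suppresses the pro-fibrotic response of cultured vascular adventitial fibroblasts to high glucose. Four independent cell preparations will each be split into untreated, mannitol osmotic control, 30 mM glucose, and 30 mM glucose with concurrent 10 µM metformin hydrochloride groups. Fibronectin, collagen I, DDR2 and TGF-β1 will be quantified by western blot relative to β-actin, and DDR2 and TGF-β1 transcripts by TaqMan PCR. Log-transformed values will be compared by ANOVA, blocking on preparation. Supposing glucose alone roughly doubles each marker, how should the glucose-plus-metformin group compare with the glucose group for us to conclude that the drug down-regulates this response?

A normalised western band reports how much of a marker is present per unit of β-actin in the harvested material, so the first question is whether it could fall without any regulation. Toxicity is one possibility, since injured cells make less matrix. However, 10 µM metformin is close to therapeutic plasma levels and roughly a hundredfold below the millimolar concentrations usually needed for marked energy stress or growth arrest in culture. Simple cell loss would also lower actin along with the markers and largely cancel. Dying cells are therefore an unlikely explanation for a substantial fall.

The denominator could also move, because fibroblast activation remodels the cytoskeleton. To mimic full reversal, though, metformin would have to double β-actin per unit of protein, which is implausible at this dose and would be obvious in equally loaded lanes. Similarly, faster secretion could lower collagen I, fibronectin and TGF-β1 in a lysate, but would not explain a fall in membrane-bound DDR2 or in either transcript. If metformin did nothing, all these readouts would stay at about twice the untreated level.

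The planned comparison can answer the question. The glucose-plus-metformin group should be lower than the glucose group in the blocked ANOVA contrast, with a back-transformed ratio whose confidence interval lies below 1, consistently across the proteins and supported by both transcripts. Given a doubling with glucose, a ratio near 0.75 means that about half the increase has been prevented, and a ratio near 0.5 means complete prevention. A return to baseline is not required. With mannitol remaining near the untreated level, that pattern supports the conclusion that metformin down-regulates the pro-fibrotic response to high glucose.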